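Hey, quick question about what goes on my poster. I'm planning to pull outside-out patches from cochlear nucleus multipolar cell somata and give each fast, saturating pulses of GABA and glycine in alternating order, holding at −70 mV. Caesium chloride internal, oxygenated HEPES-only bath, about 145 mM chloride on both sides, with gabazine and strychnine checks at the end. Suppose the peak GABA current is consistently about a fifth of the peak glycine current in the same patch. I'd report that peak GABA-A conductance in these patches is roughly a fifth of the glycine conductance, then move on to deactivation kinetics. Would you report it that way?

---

To get from a current ratio to a conductance ratio, you need the same driving force for both responses. With symmetrical chloride, both should reverse near zero. The two channels differ somewhat in bicarbonate permeability, but your HEPES-only bath makes that negligible. Chloride shifts and series resistance errors should also be small with an excised patch facing a pipette full of chloride, unless the currents are unusually large.

Next I wonder whether each peak belongs to the receptor you assign it to. Concentrated GABA can weakly activate some glycine receptors, which could matter when the glycine response is five times larger. That component would survive gabazine and disappear in strychnine, though, so your checks would expose it. Fast, saturating pulses limit the loss of peak to desensitization, while separate applications in alternating order make rundown or lingering cross-inhibition unlikely explanations for a consistent fivefold gap.

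That leaves how far the claim reaches. Receptor numbers would depend on unitary conductance and open probability, and somatic patches need not resemble synapses. But you are claiming only peak conductance in these patches, so neither objection applies. High internal chloride can slow deactivation, which makes your later time constants specific to these solutions without undermining the peak comparison.

Yes, I would report it that way with good confidence. Say that peak GABA-A conductance was roughly a fifth of peak glycine conductance in somatic outside-out patches at −70 mV with saturating agonist, and move on to the kinetics.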